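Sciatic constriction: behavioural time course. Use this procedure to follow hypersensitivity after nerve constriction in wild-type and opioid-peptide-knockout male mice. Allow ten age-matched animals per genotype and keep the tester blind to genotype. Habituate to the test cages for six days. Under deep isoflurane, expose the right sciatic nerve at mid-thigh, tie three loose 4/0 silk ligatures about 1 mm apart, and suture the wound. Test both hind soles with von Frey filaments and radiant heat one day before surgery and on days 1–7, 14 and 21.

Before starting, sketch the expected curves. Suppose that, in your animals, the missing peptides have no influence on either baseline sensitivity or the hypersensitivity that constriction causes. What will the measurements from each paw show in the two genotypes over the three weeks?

We need two panels, one for von Frey threshold and one for heat withdrawal latency, each with a line for each paw in each genotype. Since the peptides affect neither baseline sensitivity nor the response to constriction, the side of injury is what should separate the lines.

Could the incision and nerve exposure sensitise the paw by themselves? They may contribute during the first few days, and without a sham group we can't apportion that early drop exactly. But the wound is in the thigh and we test the sole. To change our sketch, its effect would have to rival nerve injury and persist long after healing, whereas it is usually small and brief.

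Could repeated testing drive the readings down? We have habituated the mice, and brief, spaced stimuli that they can escape should cause little sensitisation. Any drift would also appear in the left paw, so it wouldn't explain a large, one-sided change.

We therefore start all four lines together in each panel. The right paw's mechanical threshold and heat latency fall within the first day or two, reach low values during the first week, and remain depressed on days 14 and 21, perhaps with some late recovery, particularly for heat. The left paw stays near baseline throughout. Wild-type and knockout curves overlap within ordinary scatter for each paw, with the same onset, depth and duration of hypersensitivity on the injured side.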